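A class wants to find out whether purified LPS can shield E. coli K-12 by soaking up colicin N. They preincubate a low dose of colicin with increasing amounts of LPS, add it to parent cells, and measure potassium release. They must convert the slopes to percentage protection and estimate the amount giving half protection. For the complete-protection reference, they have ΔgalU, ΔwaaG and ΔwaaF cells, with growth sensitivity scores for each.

Question 1. Which strain should define complete protection?

Use ΔwaaF, or ΔwaaG for short runs. Both lack core transferases and give no efflux. The leaky precursor-supply mutant ΔgalU responds almost normally and would greatly inflate protection.

Question 2. Can growth scores validate the choice?

No, they can overstate or understate efflux. Confirm that treated and untreated potassium traces match in three independent runs at the working dose.

Question 3. How is protection calculated?

Using drift-corrected initial slopes, calculate 100 × (parent without LPS − parent with LPS)/(parent without LPS − validated reference), then interpolate to 50%.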